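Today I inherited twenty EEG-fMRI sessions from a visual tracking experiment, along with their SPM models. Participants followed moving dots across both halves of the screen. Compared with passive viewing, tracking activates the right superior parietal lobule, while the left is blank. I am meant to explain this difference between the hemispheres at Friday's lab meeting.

These scans were acquired through a cap and cables, which can darken cortex until SPM treats it as background. I cannot assume the left lobule was analysed, since losing it in one person removes it for all.

First I'll put all twenty masks and the group mask on the anatomy, then look for matching shadows in the mean functional images. If excluded tissue has signal, I'll lower the masking threshold, add an explicit brain mask, refit and confirm coverage. Until I know that side was tested, I have no asymmetry to explain.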